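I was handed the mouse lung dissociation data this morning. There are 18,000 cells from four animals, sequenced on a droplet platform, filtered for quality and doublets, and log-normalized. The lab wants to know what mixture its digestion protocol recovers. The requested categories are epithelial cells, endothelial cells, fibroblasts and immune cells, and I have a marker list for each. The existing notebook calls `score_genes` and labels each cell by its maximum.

Is the maximum safe to use? It becomes unreliable when the candidates are closely related states. Controls come from 25 expression bins, and the top one covers such a wide range that abundant markers are poorly matched. Each list is shifted by its own amount, and when the true differences are small, those shifts can choose the winner. That would call for expression-matched controls.

My four categories, however, are distinct lineages. An endothelial cell expresses a whole set of genes that are essentially off in an immune cell, and the reverse holds too. The narrow margins that let an offset decide the label are absent, so I will keep the notebook's approach.

1. I will put all four animals in one object, so that every cell is scored against the same controls.
2. I will confirm that the marker names match the gene identifiers, and that scoring reads the log-normalized matrix with all retained genes.
3. I will run `sc.tl.score_genes` four times, saving one column per lineage. Each value is the cell's mean marker expression minus its mean control expression.
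4. I will assign each cell to the column with the greatest value.
5. I will compare the labels with unsupervised clusters and look at Epcam, Pecam1, Col1a1 and Ptprc as a routine annotation check. Each lineage score should lead in its own clusters.
6. I will count the labels for each animal and divide by that animal's total to get the recovered fractions.

Those fractions answer the question about the digestion protocol. I will send the table with the marker plots and the lists I used.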